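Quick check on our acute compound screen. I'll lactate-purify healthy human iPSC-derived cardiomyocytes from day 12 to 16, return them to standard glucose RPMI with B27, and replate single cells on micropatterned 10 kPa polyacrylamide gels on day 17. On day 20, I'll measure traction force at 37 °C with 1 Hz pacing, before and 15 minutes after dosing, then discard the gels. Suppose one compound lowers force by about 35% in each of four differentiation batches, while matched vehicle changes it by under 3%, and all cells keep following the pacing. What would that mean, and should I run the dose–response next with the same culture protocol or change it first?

My first thought is about what lactate selection does besides removing non-myocytes. Four days without glucose is a metabolic stress, and the survivors could still have altered calcium handling or contractile reserve on day 20. That would worry me if I were comparing baseline force between disease and control lines. Here, though, the cells have had four days back in glucose, each is its own reference, and the vehicle group shares their history. Selection might shift sensitivity, but it cannot by itself produce a compound-dependent fall within 15 minutes.

The medium carries albumin from B27, which can bind a compound and lower its free concentration, and plentiful glucose can mask mitochondrial toxicity. Both would tend to hide an effect, so they only tie the eventual potency to these conditions. The solvent, liquid addition, illumination and pacing electrodes could each weaken cells, but matched vehicle experiences all of them and moves by under 3%.

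Could the gel be misleading me? Polyacrylamide is unlikely to change stiffness within minutes at screening concentrations, certainly not enough to mimic a 35% loss of force. Incomplete recovery from replating should show up as drift in the controls too. A slower beat could change force, but every cell keeps following 1 Hz, which also argues against gross loss of excitability.

With four differentiations agreeing, I can dismiss an odd batch. I cannot yet distinguish reduced calcium entry from myofilament inhibition or early toxicity, but I don't need the mechanism to measure a curve, and changing the culture would break comparability with the screen.

I would read this, with good confidence, as a real, acute reduction in contractile force in these iPSC-derived cardiomyocytes, independent of beating rate. I would run the dose–response next with the same culture protocol.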